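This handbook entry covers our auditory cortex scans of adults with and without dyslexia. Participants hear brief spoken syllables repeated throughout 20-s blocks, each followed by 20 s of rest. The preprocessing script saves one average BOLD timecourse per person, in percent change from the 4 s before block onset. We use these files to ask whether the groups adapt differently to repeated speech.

A quick early-minus-late score can mistake weaker undershoots for weaker adaptation, because each syllable's undershoot lowers the responses that follow.

1. Verify baseline recovery, since every amplitude depends on it.
2. Average 4–6 s (transient), 12–20 s (sustained) and 26–30 s (offset) after onset. The offset estimates the undershoot.
3. Compare groups on each, then recompare sustained responses in offset-matched subgroups, because equal transients do not ensure equal undershoots.
4. Favor altered adaptation only if the gap persists with comparable transients and offsets. A vanished gap is inconclusive, since matching can remove real effects.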